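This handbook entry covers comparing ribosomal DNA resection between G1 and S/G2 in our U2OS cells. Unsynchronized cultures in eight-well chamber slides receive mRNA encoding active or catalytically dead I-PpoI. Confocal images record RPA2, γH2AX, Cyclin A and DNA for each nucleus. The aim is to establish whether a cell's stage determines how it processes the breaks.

Compare the stages 1–2 hours after transfection, within a time course.

1. Fix at 0, 1, 2, 4 and 6 hours, because the window varies between lines. If limited to one sample, take 2 hours.
2. Confirm similar early γH2AX in both groups, because uncut cells also lack RPA.
3. Plot each group's RPA-positive share of damaged cells, using the dead enzyme to exclude background.
4. Report late G1 signal separately. It emerges from around 4 hours, possibly through recutting, so a lone 6-hour sample can conceal the early S/G2 preference.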